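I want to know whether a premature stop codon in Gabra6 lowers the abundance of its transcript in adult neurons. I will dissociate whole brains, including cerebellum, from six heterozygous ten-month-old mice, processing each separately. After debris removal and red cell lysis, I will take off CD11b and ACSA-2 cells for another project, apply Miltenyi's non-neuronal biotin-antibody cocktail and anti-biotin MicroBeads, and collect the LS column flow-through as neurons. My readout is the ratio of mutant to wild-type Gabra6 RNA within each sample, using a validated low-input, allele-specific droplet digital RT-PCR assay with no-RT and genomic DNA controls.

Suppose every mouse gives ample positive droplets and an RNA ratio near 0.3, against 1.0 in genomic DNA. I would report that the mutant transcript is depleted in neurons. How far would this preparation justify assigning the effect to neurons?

The flow-through is defined only by what fails to stick to the column, so I cannot assume it is purely neuronal. Some oligodendrocytes, endothelial cells, residual astrocytes and cell fragments will probably come through, though results on purity differ between laboratories, and adult neurons survive dissociation poorly. For a widely expressed gene, that would leave the source of an allelic imbalance in doubt.

Gabra6, though, is essentially restricted to mature granule neurons of the cerebellum, with a small contribution from related granule cells in the cochlear nucleus. A contaminating cell can shift my ratio only if it contributes Gabra6 RNA. Cells that do not express it just dilute both alleles together. I have included the cerebellum, and ample positive droplets would show that enough target survived. Even free RNA or fragments carried into the flow-through would have come from those neurons, so the attribution holds.

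Uneven recovery does not worry me much either. Every granule cell in a heterozygote carries both alleles, and I compare them within one sample. Losing neurons during dissociation or the CD11b and ACSA-2 steps should lower the yield without favoring an allele. Handling stress might alter RNA decay a little and affect the exact ratio, but it is an unlikely source of a threefold difference in all six mice. If anything, stress tends to suppress nonsense-mediated decay, which would move the ratio toward one.

The genomic ratio of 1.0 argues against unequal allele dosage or biased amplification, and the assay is already validated for low input. Clean no-RT wells would exclude DNA carryover, which would in any case also pull the ratio toward one.

I am therefore confident in assigning the effect to neurons. The preparation provides enrichment, while the restricted expression of Gabra6 provides the specificity, and further purity checks would not change the reading. I will go ahead as planned and, given that result, report that the mutant transcript is present at about 30 percent of the wild-type level in adult Gabra6-expressing neurons, predominantly cerebellar granule cells.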